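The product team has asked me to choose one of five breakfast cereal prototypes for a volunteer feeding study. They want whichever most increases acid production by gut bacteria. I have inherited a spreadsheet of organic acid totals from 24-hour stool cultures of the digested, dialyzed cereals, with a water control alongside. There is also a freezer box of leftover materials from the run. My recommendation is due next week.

Sorting this spreadsheet could send the wrong cereal into months of feeding work. The leader might simply have brought the most acid through dialysis, and its cultures might even have consumed some. Subtracting the water control would remove the same number from all five and leave that order intact.

I need five separate baselines before I choose. First I will search the box for samples frozen at inoculation. Failing that, I will measure the acids in each stored digest, scale them by the digest's share of the culture volume, and add what came from medium and stool. Remaking the digests is a less reliable fallback.

Then I will calculate each acid's change from its baseline, deduct the control's change, and rank the summed net gains with their uncertainty. Carryover has not been characterized well enough for me to guess its size, and the assays may show that it hardly alters the order.

If I cannot recover any baselines, I will give the team final concentrations only, explain that these cannot rank production, and request a rerun.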